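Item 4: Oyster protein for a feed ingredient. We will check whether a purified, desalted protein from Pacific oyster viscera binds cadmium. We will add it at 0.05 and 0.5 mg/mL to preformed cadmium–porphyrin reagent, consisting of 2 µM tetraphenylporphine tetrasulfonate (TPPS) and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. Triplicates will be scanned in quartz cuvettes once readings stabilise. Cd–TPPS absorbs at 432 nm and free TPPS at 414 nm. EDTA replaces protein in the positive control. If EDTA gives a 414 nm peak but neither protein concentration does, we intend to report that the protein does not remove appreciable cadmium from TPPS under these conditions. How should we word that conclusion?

A peak at 414 nm reports metal-free TPPS dissolved in buffer. For cadmium removal to produce it, the protein must both take the metal and leave the released porphyrin spectrally unchanged. EDTA does both, but that says little about whether your protein will.

Your reagent contains at least 4 µM cadmium beyond what TPPS can hold, so the protein could bind some without disturbing the complex. That would undermine a claim of no cadmium binding, but your narrower wording survives it. Slow exchange is reasonably covered by waiting for stable readings, desalting limits competition from small ligands, and pH 8 keeps the porphyrin well away from its protonated form.

The fate of released TPPS is more troublesome. It has four negative charges and a large hydrophobic face, and it readily associates with proteins, which can shift its band to around 420 nm or beyond and broaden it. For an illustrative 25 kDa protein, your doses are 2 and 20 µM, potentially enough to bind much of the 2 µM porphyrin. Cadmium could then be removed without any 414 nm peak appearing, and the higher dose would make the masking worse. Even remaining absorbance near 432 nm could be misread unless you know what metal-free TPPS looks like with this protein.

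Don't base that conclusion on the missing 414 nm peak: masking by protein binding is a real, though unproven, risk. Add cadmium-free TPPS plus protein at both concentrations as references. Only if the 432 nm band is retained and clearly distinct from those references, write: "The protein did not appreciably remove cadmium from TPPS under these conditions, as judged by persistence of the Cd–TPPS spectrum."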